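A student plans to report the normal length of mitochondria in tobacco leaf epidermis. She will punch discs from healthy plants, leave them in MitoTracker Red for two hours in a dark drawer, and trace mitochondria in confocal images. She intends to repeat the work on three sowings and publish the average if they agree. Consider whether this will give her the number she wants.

**1. Would agreement among the sowings establish normal length?**

No. All three receive the same treatment, so any distortion is shared. In halved Arabidopsis leaves, about two hours in a nominal 300 µM MitoTracker Red leaves mitochondria longer than those of unstained reporter leaves. Whether tobacco responds likewise needs checking.

**2. Which preparation should supply her number?**

She should use unstained tobacco expressing a fluorescent mitochondrial reporter, mounting and imaging each sample in under four minutes without soaking. Nobody has established whether dye or submersion causes the Arabidopsis effect, and this preparation avoids both.

**3. How could she justify staining lines that lack a reporter?**

She should divide matched reporter discs into fresh, stained and dye-free soaked groups. She then measures blind, in the dye channel for stained discs and the reporter channel for the rest. Matching the two soaked groups is insufficient, since both might be elongated. She should accept staining only if stained and fresh lengths are close enough to rule out a difference that matters, and otherwise introduce the reporter.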